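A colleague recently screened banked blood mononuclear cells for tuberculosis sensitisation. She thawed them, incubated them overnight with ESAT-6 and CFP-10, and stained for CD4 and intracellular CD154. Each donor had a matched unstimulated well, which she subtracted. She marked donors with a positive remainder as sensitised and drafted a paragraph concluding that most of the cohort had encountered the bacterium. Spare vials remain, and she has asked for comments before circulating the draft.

The data support only the statement that CD154 was upregulated, with specificity unconfirmed. When background is high, a positive remainder easily arises from chance or non-specific activation. Under these culture conditions, CD154 alone can flag many donors whom an interferon-gamma release assay (IGRA) would call negative.

Before labelling anyone, she needs IGRA results or cytokine data. She should repeat the assay on the spare vials with IFN-γ, TNF and IL-2 added, scoring CD4 cells that express any of them. Positive and total counts in the paired wells should then be compared using MIMOSA, a Bayesian mixture model, or one-sided Fisher's exact tests with Benjamini–Hochberg adjustment. Donors qualify by reaching three times their background with a false discovery rate no higher than 0.01. This sacrifices some weak responses.

Her original signal is not proven artefact, as the relevant evidence is sparse and inconsistent across laboratories. She can assess it by including local donors of known IGRA status in the repeat and asking whether CD154 separates positives from negatives as well as the cytokines do.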